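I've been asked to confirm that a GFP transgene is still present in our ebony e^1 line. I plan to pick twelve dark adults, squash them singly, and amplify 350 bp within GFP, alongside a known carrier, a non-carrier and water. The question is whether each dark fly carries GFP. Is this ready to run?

Crude squashes might inhibit PCR, but the known carrier, squashed alongside, will expose a general extraction problem.

I am also running PCR on an old mutant whose DNA I know only by description. A stock can look right without matching its record, which defeats primers aimed at the recorded lesion. In e^1, the supposed exon 2 insertion can yield a wild-type-sized band. Labs' findings are mixed and unexplained, so genotyping ebony itself would mean checking dark adults, or using the confirmed deletion in e^11.

Our line may well have that discrepancy, but it cannot change my answer. I identify ebony by eye, and neither primer binds that gene. I'll run the twelve flies and three controls as written, and score the 350 bp band.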